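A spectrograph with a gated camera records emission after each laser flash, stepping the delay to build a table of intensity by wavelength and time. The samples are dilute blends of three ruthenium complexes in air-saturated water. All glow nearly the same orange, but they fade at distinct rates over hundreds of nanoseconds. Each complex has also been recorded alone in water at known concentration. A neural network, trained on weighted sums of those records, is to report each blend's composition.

The usual approach divides each table by one number, which preserves small spectral differences that the network can learn but real blends may not reproduce.

To see why, write the signal of complex k per unit concentration as P_k = S_k(λ)exp(−t/τ_k). A training blend is Σ f_k P_k. A real blend is approximately M = g(λ) Σ f_k P_k, where g represents slight spectral distortion. Because the spectra S_k are alike, even a small distortion can mimic a large change in the fractions f_k. Synthetic validation misses this because there g = 1.

Each channel peaks at A(λ) = g(λ) Σ f_k S_k(λ), so

M/A = Σ f_k S_k exp(−t/τ_k) / Σ f_k S_k.

The distortion cancels, while the decay shape still encodes composition. Noise grows as A shrinks, so dim channels must go.

Therefore subtract background, crop from the peak, sum the references, apply one fixed channel mask, and only then divide by A. Process real blends identically. Lifetime changes do not cancel, and practical evidence is limited, so verify accuracy on blends of known composition.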